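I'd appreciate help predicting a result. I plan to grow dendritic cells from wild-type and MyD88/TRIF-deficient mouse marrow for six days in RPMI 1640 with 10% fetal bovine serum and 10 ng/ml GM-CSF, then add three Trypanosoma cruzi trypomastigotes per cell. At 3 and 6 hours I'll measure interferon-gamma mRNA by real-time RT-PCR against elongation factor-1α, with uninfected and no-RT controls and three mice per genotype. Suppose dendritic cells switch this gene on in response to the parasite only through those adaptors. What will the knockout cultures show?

The measured transcript can come from any cell in the well, so its source comes first. Marrow contains natural killer cells, and a few can make considerable interferon-gamma mRNA. However, six days in GM-CSF without added IL-2 or IL-15 expands myeloid cells while most natural killer cells die. To change the prediction, survivors would also have to respond within hours without either adaptor. Their main early stimuli are IL-12, largely induced through these adaptors, and IL-18, whose receptor requires MyD88. They might therefore add slightly to the wild-type signal, but are unlikely to create a knockout response.

Extraction then collects parasite RNA along with mouse RNA. The parasite has no interferon-gamma gene, and its elongation factor-1α is divergent enough that mouse-specific primers should ignore it. Any contribution would also be similar in both genotypes. Genomic DNA carried into the PCR would be exposed by the no-RT controls.

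Under the stated assumption, infected knockout cultures should show no meaningful induction at either 3 or 6 hours, remaining near their uninfected level while wild-type cultures rise. That baseline may be undetectable, in which case it should be reported as below detection rather than as a fold change.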